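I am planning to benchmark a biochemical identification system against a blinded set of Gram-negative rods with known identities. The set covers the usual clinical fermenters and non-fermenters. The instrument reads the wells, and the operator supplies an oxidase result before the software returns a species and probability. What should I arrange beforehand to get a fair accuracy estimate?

Your set probably includes *Stenotrophomonas maltophilia*, whose oxidase reaction can vary by product. A positive entry alone may produce another species name, and ordinary controls will not alert you.

1. Most importantly, compare two manufacturers' products on standard controls plus ideally ten or more confirmed *S. maltophilia* outside the benchmark. Use shared overnight blood agar cultures and the prescribed reading times.
2. Choose the one that reads these isolates as negative yet detects positive controls. Commit to following it in disputes, regardless of reference identities.
3. Should you have to use a product giving unexpected positives, cross-check all of them with the other. Log both readings and retain confirmed positives.
4. Retest misidentified non-fermenters with the second product, then recompute the identification with the wells untouched. A correct, high-probability answer (at least 85% on MicroScan) suggests an oxidase error.
5. Report those errors separately, along with products, lots and accuracy before and after retesting.

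Little evidence exists on how common this is, so measure your own disagreement rate in the first step.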